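An empty pulldown of the yeast export receptor Crm1 is easily misread as showing that it carries no ribosome precursors. It does carry them, but a standard buffer can fail to recover them, for unknown reasons, while working well for ordinary assembly factors.

The gene regulator YAP1 gives an equally false negative when cells are fractionated. It washes off chromatin and appears soluble, although histone controls behave normally. The mechanisms may differ, but in each case a sturdy reference conceals a selective loss.

**Worked case**

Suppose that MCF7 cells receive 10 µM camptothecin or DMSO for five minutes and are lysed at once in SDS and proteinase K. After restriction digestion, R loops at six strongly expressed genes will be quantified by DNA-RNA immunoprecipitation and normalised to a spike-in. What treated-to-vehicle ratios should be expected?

Each ratio depends on noncovalent structures enduring purification, which favours the stable ones. DMSO samples are the sturdy reference here. Induced hybrids, the counterpart of the missing cargo or YAP1, lie beside trapped topoisomerase I. Denaturing that enzyme leaves permanent nicks, probably allowing the hybrids to unwind. Expect ratios that are too low, and possibly near one for short-lived gains. The spike-in arrives too late to correct this.

The remedy is particular to this reversible drug: let the DNA reseal before it meets SDS. End the pulse with a PBS rinse, incubate for 15 minutes at 37°C in prewarmed drug-free medium, and then lyse. Keep that interval identical across samples, and validate it against immediate lysis, which should give smaller ratios.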